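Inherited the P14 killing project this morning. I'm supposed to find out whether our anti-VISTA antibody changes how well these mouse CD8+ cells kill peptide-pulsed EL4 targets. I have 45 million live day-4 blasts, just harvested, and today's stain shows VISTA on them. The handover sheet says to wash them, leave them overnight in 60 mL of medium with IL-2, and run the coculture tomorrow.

Sixty mL works out to 0.75 × 10⁶/mL, which worries me. Anything under about 3 × 10⁶/mL can cost me the surface VISTA by tomorrow. I'd see no antibody effect and probably blame activation, even though packed blasts stay positive for 72 hours or more.

My ceiling is 45 million divided by 3 million per mL, so 15 mL. That fills 75 wells of a 96-well plate at 200 µL each. I'll check color and viability, and exchange part of the medium if it yellows.

The killing assay needs fewer effectors per well, and loss can begin within hours. I'll dilute only as I add targets, keep the incubation short, and match T cell numbers between antibody and isotype wells.

I shouldn't lean too hard on one lab's threshold. I'll stain untreated wells against isotype tomorrow morning and at the endpoint, gating on the P14 cells, since our antibody could mask the stain. If VISTA has gone, unchanged killing answers nothing, and I'll need to titrate density before trying again.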